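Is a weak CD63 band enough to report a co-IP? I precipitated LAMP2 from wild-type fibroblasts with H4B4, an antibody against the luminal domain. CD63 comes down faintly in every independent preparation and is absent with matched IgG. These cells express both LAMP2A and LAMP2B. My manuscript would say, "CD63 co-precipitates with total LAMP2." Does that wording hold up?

Yes, your data support that sentence. Trouble arises when a partner is credited to one isoform using a tail antibody that also recovers another. For example, anti-LAMP2B ab18529 can bring down LAMP2A and its associated CD63, so a LAMP2B claim calls for a LAMP2A blot and, if capture is mixed, a knockout.

You captured the shared luminal domain and are describing total LAMP2, so your statement holds whichever isoform carries CD63. Show the input, IgG and pulldown lanes, give the number of replicates, and submit it as written.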